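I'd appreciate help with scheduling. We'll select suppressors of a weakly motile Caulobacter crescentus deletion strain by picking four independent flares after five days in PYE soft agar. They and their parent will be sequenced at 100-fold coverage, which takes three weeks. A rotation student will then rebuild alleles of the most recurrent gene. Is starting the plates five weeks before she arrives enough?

People often budget for resequencing thin data, but at that coverage you are unlikely to need it. The larger threat to your calendar is that the selection would favour some mutations even if there were no defect to suppress. Mutations like that recur across independent lines, and can outnumber true suppressors that are spread among several genes.

Your flares are enriched for anything that speeds travel through agar, so your student could spend her rotation on a gene unconnected with the deletion. Limited evidence points that way in Listeria, whose motile wild type acquires mutations within days on such plates. Whether your strain does so needs checking.

Five weeks should do, provided that the check runs in parallel, because even a gene altered in every flare could be an assay adaptation. On day one, start several independent wild-type colonies on the same batch of agar. Pick and purify their edges on day five, send two with their parent in the same shipment, and freeze the others for single-gene follow-up. Reserve the final days for subtracting parental variants, flagging genes hit in both backgrounds, and grouping what remains by pathway. Give her alleles from the pathway that recurs only in the mutant.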